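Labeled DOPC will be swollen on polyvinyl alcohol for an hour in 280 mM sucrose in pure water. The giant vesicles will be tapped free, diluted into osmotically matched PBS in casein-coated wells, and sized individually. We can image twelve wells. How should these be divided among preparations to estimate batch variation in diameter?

Any allocation presumes that shaking a growth surface supplies separate objects, which fails when the medium packs them together as they form. Vesicles swollen in PBS become crowded, attached hemispheres and tap off as clumps, so they call for sparse lipid and gentle pipetting.

That crowding goes with salt during growth, and salt-free sucrose should behave more like dilute buffer, which a quick look for separate spheres on the film can confirm. These vesicles meet PBS only once they are closed and free, so tapping is suitable, and all twelve wells can go to replication.

1. Swell four independently prepared films in the sucrose solution.
2. Tap each gently, and transfer with a cut tip into three wells.
3. Size the vesicles, and compare the four batch medians, treating wells as subsamples.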